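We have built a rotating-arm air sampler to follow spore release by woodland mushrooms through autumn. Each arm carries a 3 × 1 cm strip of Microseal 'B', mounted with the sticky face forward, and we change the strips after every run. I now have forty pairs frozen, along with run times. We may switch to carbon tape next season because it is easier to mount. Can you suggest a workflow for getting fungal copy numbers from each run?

Take each strip off its arm and bead-beat it whole. Spores driven into adhesive by a rotor pose the same problem as spores that settle there. Trying to free them with acetone or ethanol, then extracting the evaporated wash, can leave you with flat amplification curves. With the strip in the tube, recovery should be close to that from a pipetted suspension.

Bend the strip into an open loop so that beads can strike the glue. Add it to a PowerSoil Pro tube with 800 µL of lysis buffer. Give it three 45-second bursts at 4.5 m/s, separated by 15-second rests, and chill it on ice. Repeat the bursts and chilling once, then purify into about 36 µL.

Keep your present film next season. Carbon tape's adhesive breaks into clumps during beating, which can ruin the extraction.

Recovery is established for very few fungi, so verify it for your mushrooms. Make tenfold dilutions from a spore print, dry aliquots onto strips overnight, and extract them beside equal film-free aliquots and blanks. Each pair should give similar copy numbers.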